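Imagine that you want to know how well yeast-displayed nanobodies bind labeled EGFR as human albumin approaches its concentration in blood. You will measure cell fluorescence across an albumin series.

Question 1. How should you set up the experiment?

Answer. Include an unrelated EGFR binder that does not bind albumin at every concentration, alongside a non-binder, with EGFR fixed.

Question 2. Why isn't the non-binder enough?

Answer. In staphylococcal ERBB2 assays, concentrated albumin brightens binders while non-binders remain at background. In yeast this is a risk to check, so first stain both controls at 0 and 600 µM albumin in matched buffer.

Question 3. What if a nanobody and the unrelated binder both brighten?

Answer. That proves neither tighter binding nor absence of competition. Report that the nanobody retains binding.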